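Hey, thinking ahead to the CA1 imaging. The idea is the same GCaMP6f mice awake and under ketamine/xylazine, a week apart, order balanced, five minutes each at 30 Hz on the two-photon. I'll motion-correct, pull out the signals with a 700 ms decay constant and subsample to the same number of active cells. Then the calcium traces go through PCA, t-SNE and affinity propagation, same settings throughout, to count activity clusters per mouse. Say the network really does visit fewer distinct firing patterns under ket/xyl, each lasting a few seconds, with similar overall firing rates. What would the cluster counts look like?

The 700 ms decay means each frame carries some of the preceding activity, so I'd first ask whether that smearing could set the cluster count. It would merge patterns that switch within a few hundred milliseconds, but yours last a few seconds, and the tail is down to roughly 5% after two. It will mostly blur the transitions. You also have the same indicator in the same mice, with similar firing rates and matched cell numbers, so there's little reason for that blur to create or erase a difference between conditions.

I'd expect fewer clusters under ket/xyl than awake, reflecting the smaller set of firing patterns. The anaesthetised recordings should keep returning to a few groups, each holding more frames, while the awake ones spread over more groups. The absolute counts depend on t-SNE perplexity and the affinity propagation preference, so they won't be a literal tally of network states, but with fixed settings the direction should come through. Plot the paired counts per mouse, and most lines should slope down from awake to ket/xyl.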